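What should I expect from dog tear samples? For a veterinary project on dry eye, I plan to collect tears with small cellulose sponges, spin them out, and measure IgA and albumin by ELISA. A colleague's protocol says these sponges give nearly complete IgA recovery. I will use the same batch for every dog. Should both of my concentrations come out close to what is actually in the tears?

You can't predict the albumin result from the IgA result. Absorbents can lower protein readings selectively, probably by keeping some protein behind. This is known in Atlantic salmon skin mucus, where medical wipes reduce the complement C5 signal but leave specific IgM without detectable loss, and gauze does the reverse. Whether your sponges do anything similar to tears needs a direct check. Sticking to one batch could simply make albumin read low in every dog.

Collect tears with capillary tubes, pooling if necessary to make several weak and strong samples. Split each, putting equal volumes on your sponge and on an alternative material, and leaving one portion without absorbent. Use a volume similar to what a sponge would collect from an eye. Centrifuge all portions alike, and measure both proteins against standard curves with matched portions on the same plate.

For each protein, percentage recovery is 100 × absorbent result / control result. Since bench recovery doesn't guarantee recovery from an eye, also compare the finalists in the same dogs. Keep the cellulose sponge for both assays if both recoveries are high and steady. If albumin fails, collect it separately with a material that passes.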